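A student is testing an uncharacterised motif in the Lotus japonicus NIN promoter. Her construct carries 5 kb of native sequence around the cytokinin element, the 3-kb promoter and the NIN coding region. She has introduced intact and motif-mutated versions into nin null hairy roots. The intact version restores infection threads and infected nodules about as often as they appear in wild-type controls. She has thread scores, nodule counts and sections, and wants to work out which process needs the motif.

A hasty verdict could assign the motif too many jobs if the starting construct barely worked. To see why, suppose that each process needs a certain level of NIN expression in the right cells. A mutation abolishes that process when the activity it removes exceeds the construct's margin above that level. An enhancer trimmed close to its core may leave so little margin that losing even a helpful motif stops nodulation.

Her construct, however, carries about 5 kb around the core and rescues both processes well. Trimming has not left it marginal, so she can compare the two versions directly, without further cloning.

For each construct, she should divide the number of transgenic root systems showing each outcome by the number scored, treating threads, any nodules and infected nodules separately. Total nodules minus infected nodules, confirmed by her sections, gives organogenesis without infection. If threads disappear while nodules remain, the motif is needed for infection. If both disappear, it is needed for both in this construct. A claim about the native gene would require editing that site.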